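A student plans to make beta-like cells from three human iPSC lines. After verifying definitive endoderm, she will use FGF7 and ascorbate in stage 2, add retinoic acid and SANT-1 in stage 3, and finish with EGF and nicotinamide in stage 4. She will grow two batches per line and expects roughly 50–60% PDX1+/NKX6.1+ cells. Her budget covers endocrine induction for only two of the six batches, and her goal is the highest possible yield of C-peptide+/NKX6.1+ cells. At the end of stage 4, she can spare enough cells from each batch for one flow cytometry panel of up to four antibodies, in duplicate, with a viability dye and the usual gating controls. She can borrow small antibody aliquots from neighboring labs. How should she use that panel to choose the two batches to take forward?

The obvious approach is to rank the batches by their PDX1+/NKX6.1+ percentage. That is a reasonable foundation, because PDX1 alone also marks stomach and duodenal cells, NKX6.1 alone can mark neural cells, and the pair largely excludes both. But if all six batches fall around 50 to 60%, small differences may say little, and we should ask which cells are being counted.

Could a cell carry both markers and still be partly committed to another organ? Two positive stains say nothing about what else it expresses. Her recipe gives retinoic acid without any BMP inhibitor, and BMP activity tends to favor more posterior, intestinal identity. Since the pancreas arises beside the duodenum and lines differ in their own BMP signaling, some batches risk having an intestinal program inside the double-positive population itself. Those batches would look as good as the rest but might make far fewer endocrine cells.

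CDX2 is the natural marker for that program, so her panel should be PDX1, NKX6.1 and CDX2 in the same tube. For each batch, she should divide the live triple-positive cells by all live PDX1+/NKX6.1+ cells. Counting CDX2 across the whole culture could wrongly penalize a batch whose intestinal cells are separate from its progenitors. She should then induce the two batches richest in double-positive cells that lack CDX2, even if they share a line. That should improve her odds, although CDX2-negative progenitors may still convert poorly for other reasons.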